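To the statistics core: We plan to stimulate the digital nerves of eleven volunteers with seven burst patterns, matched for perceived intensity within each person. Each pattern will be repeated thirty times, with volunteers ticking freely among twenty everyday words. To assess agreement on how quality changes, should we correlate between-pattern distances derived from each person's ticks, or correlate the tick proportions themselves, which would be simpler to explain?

Reviewers often ask whether apparent quality differences are merely differences in strength, but your intensity matching addresses that.

The choice turns on your offering many possible ways to report a single change. Given such latitude, observers tend to settle into personal habits, and their records can diverge even when they detect the same transitions.

With twenty words, a volunteer who goes from "flicking" to "humming" gets no credit for agreeing with one who goes from "beating" to "fizzing" at the same point. Correlating proportions could therefore make consistent patterns look unpredictable, even after subtracting word baselines.

Use the distances, which don't depend on which words changed. For each volunteer separately, obtain principal components from the centered, unscaled proportions, retaining 95% of the variance. Calculate the 21 Euclidean distances between distinct patterns, and correlate them for each pair of volunteers. Present the mean r as agreement on which patterns feel alike or different, with the simpler correlation beside it, labeled as shared vocabulary.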